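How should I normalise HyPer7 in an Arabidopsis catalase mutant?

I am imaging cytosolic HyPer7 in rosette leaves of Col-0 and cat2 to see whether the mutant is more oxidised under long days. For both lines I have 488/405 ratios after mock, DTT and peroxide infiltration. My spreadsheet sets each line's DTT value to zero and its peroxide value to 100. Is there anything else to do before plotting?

Best answer: First confirm that DTT reads below mock in each line. It can oxidise HyPer7 when redox balance is disturbed, and that false zero would understate the mutant's oxidation. The reversal is known from Nicotiana benthamiana, so cat2 needs testing.

If DTT fails, get your zero from cytosolic ascorbate peroxidase alone, provided it reproducibly lowers the ratio against leaves lacking the construct. Adding DTT on top can raise it again. Otherwise, scale both lines to Col-0 endpoints and say so. If their peroxide maxima differ, simply report ratios relative to Col-0 mock.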